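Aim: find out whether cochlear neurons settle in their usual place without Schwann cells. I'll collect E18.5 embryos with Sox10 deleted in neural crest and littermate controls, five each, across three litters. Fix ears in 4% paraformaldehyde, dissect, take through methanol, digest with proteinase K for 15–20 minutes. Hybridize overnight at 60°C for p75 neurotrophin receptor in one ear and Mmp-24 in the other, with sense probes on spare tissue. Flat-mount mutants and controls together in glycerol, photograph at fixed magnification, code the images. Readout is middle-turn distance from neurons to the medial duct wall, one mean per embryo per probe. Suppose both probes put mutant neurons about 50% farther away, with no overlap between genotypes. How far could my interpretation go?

Whole-mount hybridization marks cell bodies containing the transcript, so it shows where the ganglion lies relative to the duct. Cochlear neurons come from the otic placode and their Schwann cells from neural crest, so this deletion removes the glia without directly targeting the neurons. Glia can also express p75, which makes agreement with Mmp-24 useful.

Could flattening create the gap? It would have to stretch that distance by half again in mutants, consistently across ten ears. These are fixed tissues of the same age, processed alike and mounted together. Small distortions are likely, but one that large and selective is implausible. Coding the images also guards against measurement bias.

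I could conclude that, without Sox10-dependent crest cells, middle-turn neurons lie abnormally far from the duct at E18.5. Complete separation of five embryos per genotype gives a two-sided rank-test p of about 0.008 for each probe. That supports Schwann cells being needed for normal neuronal placement, though one time point cannot tell me whether the neurons migrated too far or shifted later.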